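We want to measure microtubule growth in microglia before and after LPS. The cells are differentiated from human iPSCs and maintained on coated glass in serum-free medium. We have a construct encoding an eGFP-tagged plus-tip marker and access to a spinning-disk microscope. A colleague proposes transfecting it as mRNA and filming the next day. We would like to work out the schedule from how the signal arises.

Comets appear when tagged protein gathers at growing microtubule ends. Excess protein raises the background, so the goal is modest expression in healthy cells.

1. **Choose delivery from the cell type.** Defaulting to mRNA adds needless work in neonatal mouse shake-off microglia grown in serum. There, single-stranded AAV-DJ with CBh, at 5 × 10^4 genomes per cell, gives low, even expression within two days without detectably inducing inflammatory markers, although labs differ and a pilot is needed. These cells are human and serum-free, so that expectation does not carry over. The colleague's choice of mRNA stands.

2. **Describe the message.** Delivered mRNA is translated without entering the nucleus. With decay constant a, its amount is approximately m(t) = m₀ exp(−at).

3. **Describe the protein.** With translation rate k and loss constant b, dP/dt = km − bP. Starting from zero, P(t) = km₀[exp(−bt) − exp(−at)]/(a − b).

4. **Find the peak.** Setting the derivative to zero gives t = ln(a/b)/(a − b). Each constant equals ln 2 divided by the corresponding half-life. Assuming, for illustration, eight hours for the message and 24 for the protein, the peak falls near 19 hours. Next-day filming is reasonable, but inspect a dish at several times because the true half-lives are unknown.

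5. **Set the dose.** In this model, m₀ changes brightness without moving the peak. Transfect a threefold dilution series of purified, nucleoside-modified mRNA, and keep the lowest amount giving distinct comets in five-minute movies.

6. **Verify the baseline.** RNA and transfection reagents can stimulate microglia. Compare untreated, reagent-only and transfected cells for IL1B, PTGS2 and an interferon-responsive gene, including LPS as a positive control for inflammation.

7. **Measure growth.** If the baseline is quiet, transfect and film as proposed. Divide each growth track's length by its duration, and compare LPS with vehicle across independent differentiations.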